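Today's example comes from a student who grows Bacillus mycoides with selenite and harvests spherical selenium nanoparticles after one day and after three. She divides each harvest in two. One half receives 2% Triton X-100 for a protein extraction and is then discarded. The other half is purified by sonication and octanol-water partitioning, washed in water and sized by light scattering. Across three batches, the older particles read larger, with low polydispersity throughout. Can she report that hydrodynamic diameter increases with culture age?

She can, and I want you to see why the Triton does not stop her.

Detergent becomes a concern when it has touched the particles you size. Bacterial selenium particles carry a lipid-rich cap, and 2% Triton can aggregate them more than boiling 10% SDS does, although it takes less of that cap away. SDS is no guarantee either, since diameter may hold steady or climb as cap is lost, even within one strain, and nobody knows why. Findings vary among laboratories, so whenever you treat particles with either detergent, check for yourselves by measuring composition and aggregation separately.

Now follow her tubes. The Triton went into the half that was thrown away. The particles in the cuvette never met a detergent, so detergent cannot explain their size.

She therefore analyzes the data in the ordinary way. She averages the repeat readings for each sample, compares the two ages with batch as the unit of replication, and reports the difference with its confidence interval and the polydispersity values.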